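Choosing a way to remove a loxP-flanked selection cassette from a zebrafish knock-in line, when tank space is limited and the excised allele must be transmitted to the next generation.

I would inject Cre mRNA into one-cell embryos from an outcross of the knock-in line, then confirm excision in the next generation. This needs no extra line and leaves no Cre transgene to cross away. Start with about 25 pg in 1 nl, trying 10 and 50 pg alongside, and use the highest dose that gives normal embryos. If excision is weak, work up towards 300 pg, accepting more losses.

Before committing tank space, test about a dozen embryos by PCR with primers flanking the loxP sites, plus a cassette-specific reaction. If the cassette is fluorescent, pick out carriers by early fin clip rather than relying on a marker you are removing. One tank of 10 to 20 carriers is usually ample.

These fish may be mosaic, and excision in the fin does not prove excision in the germline. Outcross a few adults, genotype about 24 embryos from each, and raise only the best clutch or two. Keep F1 fish that have the excised band and lack the cassette, and sequence the junction. The short excised product amplifies preferentially, so the cassette-specific reaction matters. Keep the original line, or frozen sperm, until this is confirmed.

Cre protein is a good alternative if you would rather avoid handling RNA. Start near 1 ng of TAT-Cre into the cell, far more than for mRNA since protein is not replenished, and check your lot with the same PCR. A cross to a ubiquitous or germline Cre driver is better if you already keep one or cannot inject, but you will need to select against the driver afterwards. Use a ubiquitous driver as the mother, since Cre deposited in the egg can excise even in offspring that do not inherit it.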